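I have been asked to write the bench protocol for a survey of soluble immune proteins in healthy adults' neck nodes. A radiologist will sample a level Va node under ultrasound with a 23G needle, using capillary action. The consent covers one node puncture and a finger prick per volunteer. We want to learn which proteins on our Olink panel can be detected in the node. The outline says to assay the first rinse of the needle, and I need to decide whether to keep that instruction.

My first thought is about which pass we are using. When these nodes are entered twice, the second needle's first rinse has more protein signal and is more alike from donor to donor. The mistake in that setting is to favor the first needle because it seems cleaner, and to waste the better tube.

That choice does not arise here. Our volunteers agree to one node puncture, so there will be no second needle to overlook. I only have to choose among rinses of the one we get, and signal is lower after the first. The outline has it right.

I will write the procedure this way.

1. I will chill the PBS and label four aspirate tubes and four blood tubes before the volunteer arrives.

2. When the radiologist hands over the needle, I will push 1 mL of ice-cold PBS through it into the first tube, then repeat that three times into the others. I will record how the aspirate looks and keep it even if it is pink or red.

3. I will fill an identical needle all the way with blood from the finger prick and rinse it by the same routine. A single puncture can still pick up blood, so I want this comparison.

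4. I will spin everything at 400 g for 5 minutes and freeze each supernatant on its own at −80°C. The node pellets can go together, but mixing the fluids would weaken the first rinse.

5. I will put each volunteer's first aspirate rinse and first blood rinse on the same Olink plate.

6. I will list a protein as detected in the node sample only if it clears both the detection limit and that person's blood control. Where the control shows nothing, I will write that the protein was undetected in diluted blood, since undiluted blood might still contain it.

I am keeping the instruction, and we will assay the first rinse of the single pass.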